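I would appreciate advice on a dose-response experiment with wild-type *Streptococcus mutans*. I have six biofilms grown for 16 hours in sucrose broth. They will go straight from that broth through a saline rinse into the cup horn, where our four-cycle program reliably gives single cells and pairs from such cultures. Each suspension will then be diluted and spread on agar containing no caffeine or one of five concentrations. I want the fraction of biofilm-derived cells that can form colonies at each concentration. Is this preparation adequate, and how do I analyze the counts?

Yes, you can keep the program you have. What decides it is when the cells meet the caffeine.

An intact, glucan-rich biofilm that spends a few hours in caffeine or xylitol can become much harder to break apart, probably because a stress-induced lectin anchors its cells to the matrix. In that design, settings chosen on controls leave treated cells in lumps, and you would need to set the sonication time using the most resistant treatment. Your cells first encounter caffeine on the agar, after they have been separated and spread. Every concentration receives the same suspension, so caffeine cannot have influenced how well it was dispersed.

I would run it this way.

1. Pour all the plates from one batch of base agar, with matching depth and pH.
2. Rinse the six biofilms and run the four cycles with cooling. Keep the suspensions separate, since they are your replicates.
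3. Make one tenfold dilution series from each, mixing well at every transfer.
4. Spread 100 µl portions in duplicate on all six agars. Include less dilute samples at the higher concentrations, where colonies may be scarce.
5. Incubate everything together at 37 °C in 5% carbon dioxide. Count at 48 hours and again a day or two later, so that slow colonies are not scored as absent.
6. Using plates with roughly 30 to 300 colonies, calculate CFU/ml as colonies × dilution factor ÷ 0.1 ml.
7. Divide the value at each concentration by the caffeine-free value from the same biofilm. Where nothing grows, report the detection limit.
8. Plot those fractions against concentration, showing the variation among biofilms.

A falling curve means that fewer cells can form colonies in the continued presence of caffeine. Describe it as relative plating efficiency, because a missing colony can reflect either arrested growth or death.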